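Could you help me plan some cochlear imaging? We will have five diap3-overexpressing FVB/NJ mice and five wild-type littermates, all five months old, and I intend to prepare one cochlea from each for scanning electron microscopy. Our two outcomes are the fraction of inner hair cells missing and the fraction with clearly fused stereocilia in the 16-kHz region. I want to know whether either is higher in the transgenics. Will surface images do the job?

Yes, they will. The difficulty with mice of this age arises when damage is judged by cuticular plate size. In one FVB/NJ colony, wild-type inner hair cell plates are enlarged and knobbed by four months, and surface area cannot tell that from diap3-related swelling. Your outcomes are missing cells and clearly fused bundles, which can be read directly from the surface, and you already have littermates of the same age. The usual procedure applies.

1. Fix, dissect, dry and coat all ten cochleas in the same way. Put both genotypes in each processing batch.

2. Locate the 16-kHz region by the same rule in every specimen. Image a similar length of the inner hair cell row at a consistent angle, with enough magnification to resolve individual stereocilia.

3. Write down your definitions before scoring. Count a cell as missing when its place in the row has no hair cell surface. Count a bundle as fused when neighboring stereocilia have plainly merged, and do not include those that merely lean together. Exclude torn or obscured stretches by the same rule in both groups.

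4. Have someone code the files so that the scorer cannot see the genotype.

5. For each cochlea, divide missing cells by the total inner hair cell positions examined. Separately, divide cells with fused bundles by the surviving cells whose bundles you can assess. Keep the raw counts alongside both fractions.

6. Compare the genotypes on each outcome, treating the mouse as the unit of replication. That gives you five values per group. Plot them all and report the difference with its uncertainty.

Neither count depends on the size or interior of the plate, so you need no thin sections and no additional young cohort. Book the scanning microscope and proceed with the ten mice as planned.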